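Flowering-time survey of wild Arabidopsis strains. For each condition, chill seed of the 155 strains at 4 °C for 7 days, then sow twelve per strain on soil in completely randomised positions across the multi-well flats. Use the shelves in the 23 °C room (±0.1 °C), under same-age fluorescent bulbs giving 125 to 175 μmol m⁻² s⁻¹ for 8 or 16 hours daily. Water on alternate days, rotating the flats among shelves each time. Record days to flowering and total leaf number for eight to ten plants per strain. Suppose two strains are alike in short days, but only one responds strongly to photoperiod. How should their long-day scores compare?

The light range, 125 to 175 μmol m⁻² s⁻¹, means that the brightest position receives 40% more light than the dimmest. A plant left in a bright, slightly warmer or faster-drying spot could flower somewhat earlier or later than its siblings elsewhere. To distort a comparison between strains, however, those spots would have to be occupied mainly by one strain for much of its growth.

The design makes that unlikely. Each strain's twelve plants are scattered at random across the flats, and the flats change shelves every two days, giving roughly ten moves before even an early plant flowers. Room temperature is tightly held and the bulbs are matched in age. Remaining effects, such as drier edge wells, add scatter within strains, which averaging eight to ten plants reduces. Any leftover difference between strain means should be of the order of a day or two, whereas a strong photoperiod response is measured in weeks. Shelf position will not change the comparison.

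Arabidopsis is a facultative long-day plant. In 16-hour days, CONSTANS protein is stabilised in the light and activates FT, which brings flowering forward. The responsive strain should therefore flower much earlier in long days, and with far fewer leaves, than the weakly responsive strain, whose scores will stay closer to the short-day values they share. As a rough illustration, if both take 70 days and make 55 leaves in short days, the responsive strain might take 25 to 30 days with 12 to 18 leaves in long days, while the other still takes 55 to 65 days with 40 to 50 leaves.

Report both measures as strain means with standard errors. The short-day minus long-day difference will be large for the responsive strain and small for the other.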